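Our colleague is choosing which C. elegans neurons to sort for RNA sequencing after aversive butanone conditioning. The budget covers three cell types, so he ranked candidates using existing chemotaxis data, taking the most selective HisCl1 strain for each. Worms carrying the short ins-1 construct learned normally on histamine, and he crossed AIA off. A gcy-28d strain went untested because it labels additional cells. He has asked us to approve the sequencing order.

Hold the order, because the shortlist may omit a neuron that matters. Selective AIA silencing can leave learning intact, probably because other cells cover for it. Have him train the gcy-28d strain with and without histamine. If histamine blocks learning, he should knock down that strain's HisCl1 in AIA, using sense and antisense RNA from the long ins-1 promoter, and check cell specificity with a parallel GFP knockdown. If learning recovers, AIA goes back on the list. Other candidates dropped on similar evidence also remain open.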